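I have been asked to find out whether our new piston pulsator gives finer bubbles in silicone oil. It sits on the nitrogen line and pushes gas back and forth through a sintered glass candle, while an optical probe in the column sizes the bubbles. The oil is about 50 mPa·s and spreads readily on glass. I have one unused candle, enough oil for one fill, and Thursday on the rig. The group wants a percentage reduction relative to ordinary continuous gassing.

My instinct is to toggle the piston every ten minutes so that drift cancels. But that assumes the candle is unchanged when the piston stops. Each backstroke will probably pull oil into the pores and narrow them. With a thick, wetting liquid, steady bubbles can come out a quarter to nearly half smaller afterward, for half an hour or perhaps until the candle is dried. My controls would inherit part of the treatment, and I could lose about half of the real difference.

So I get one chance at the baseline, and it comes before the first piston stroke reaches the candle. That rules out even a quick warm-up. I will install the candle clean and dry, align the probe on steady nitrogen, and tune the piston with the column valved off.

Once sizes settle, I will collect all my steady readings. I plan an hour of pulsing, so I will spread these over an hour too, which gives me a drift estimate. Then I will start the piston, match mean flow at the column outlet, let sizes settle again, and collect all the pulsed readings.

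With number-mean diameters S before pulsing and O during it, my answer is 1 − O/S, provided S − O clearly exceeds the drift projected from the first hour.

In the afternoon I can stop the piston and follow the steady diameter P for ninety minutes, logging elapsed time. The carryover is 1 − P/S. Those readings stay out of both the baseline and the drift estimate. I will overlay the histograms and look for a blend of the first two conditions. A plateau will not count as recovery unless both mean and distribution are back within baseline scatter.

One fill means reporting repeated measurements of one run. An independent repeat needs the column and candle drained, cleaned and dried, and the first baseline confirmed. Evidence for this memory is thin and my hardware may behave differently, so I will request more oil for a steady-only run of equal length.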